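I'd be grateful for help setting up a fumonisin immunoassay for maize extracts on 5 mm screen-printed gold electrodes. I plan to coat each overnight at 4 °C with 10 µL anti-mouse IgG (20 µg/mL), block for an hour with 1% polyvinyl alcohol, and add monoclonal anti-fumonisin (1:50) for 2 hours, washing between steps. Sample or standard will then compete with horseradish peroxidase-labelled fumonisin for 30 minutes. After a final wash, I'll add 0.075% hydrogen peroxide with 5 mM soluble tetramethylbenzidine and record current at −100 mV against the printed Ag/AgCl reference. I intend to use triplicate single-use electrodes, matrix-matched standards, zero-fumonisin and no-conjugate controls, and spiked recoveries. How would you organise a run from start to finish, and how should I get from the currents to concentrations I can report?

I'm picturing bound peroxidase oxidising TMB, which the electrode reduces at −100 mV, so more fumonisin means less cathodic current. Could the antibodies and polyvinyl alcohol insulate the gold? They would need to form a nearly sealed film, whereas these thin, hydrated layers should let small, soluble TMB through. Modest attenuation or background shifts affect standards and samples alike, and the gap between zero-fumonisin and no-conjugate controls shows directly how much signal survives.

Maize components and extraction solvent could also alter binding, but dilution, washing and matrix-matched standards should handle that, with spiked recoveries as the check.

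I'd therefore run it as planned. I'd coat overnight in a humid chamber, then block and add the monoclonal without letting the surfaces dry. Meanwhile, I'd extract weighed, ground maize, for example in 70% methanol, clarify it, and dilute to roughly 10% methanol or less. I'd prepare about eight log-spaced fumonisin B1 standards in identically diluted blank extract, plus controls and maize spiked before extraction. I'd premix each with a fixed, limiting amount of conjugate and stagger additions so every electrode gets 30 minutes. After washing, I'd cover all three electrodes with fresh substrate in pH 5 buffer containing 0.1 M KCl to steady the reference, then average the current over a fixed window, say 50 to 60 seconds, keeping timing identical.

For each reading, I'd subtract the no-conjugate current and divide by the similarly corrected zero-fumonisin current. I'd fit a four-parameter logistic curve each run and interpolate within roughly 20 to 80% of maximum signal, diluting and repeating stronger samples. Concentration in ng/mL, multiplied by dilution factor and extraction volume in mL and divided by grams of maize, gives µg/kg. I'd report fumonisin B1 equivalents with recovery (roughly 70 to 120% is acceptable), precision, and a quantification limit set by the lowest reliably recovered spike.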